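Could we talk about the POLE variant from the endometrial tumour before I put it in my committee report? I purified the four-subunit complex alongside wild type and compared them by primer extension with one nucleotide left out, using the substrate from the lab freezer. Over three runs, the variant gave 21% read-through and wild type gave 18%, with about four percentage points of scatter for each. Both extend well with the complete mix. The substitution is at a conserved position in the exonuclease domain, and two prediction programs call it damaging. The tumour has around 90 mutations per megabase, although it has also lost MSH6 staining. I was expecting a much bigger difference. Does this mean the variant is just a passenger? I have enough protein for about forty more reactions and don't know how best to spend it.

No, this result doesn't make it a passenger. The 21% and 18% are indistinguishable with that scatter, but without an exonuclease-dead control, you don't know whether the assay can detect lost proofreading at all. That much wild-type read-through makes me suspect it can't.

Which nucleotide did you leave out? Without dGTP, wild-type human Pol ε can pass a template C about as readily as exonuclease-dead enzyme, hiding a defect. Use a single template A, G or T, with 200 µM of each remaining dNTP to drive misincorporation and a several-hundredfold excess of DNA to limit rebinding. This may not hold in every setup, so check that your controls separate.

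Before using more protein, find the order sheet for the freezer substrate. Primers are often made with 3′ phosphorothioate linkages to resist exonucleases, which would make wild type look proofreading-deficient too. If it is protected or untraceable, order a PAGE-purified primer with a 5′ label and an ordinary backbone. Use clean stocks to avoid traces of the omitted nucleotide.

I'd spend the protein mainly on measuring excision directly. Use a primer with a terminal mismatch and no dNTPs, starting around 25 nM DNA and 50 nM enzyme. Add magnesium to start, then sample each reaction from 10 seconds to 10 minutes. Establish conditions with wild type and, ideally, borrowed D275A/E277A enzyme, lowering the temperature if excision is too fast to follow.

Allow about four variant reactions for matching polymerase activity, twelve for triplicates on matched and mismatched DNA at two enzyme concentrations, and twelve for read-through at template A, G and T once your controls separate. That leaves twelve spare. Slower excision with normal synthesis would support a proofreading defect. If excision is normal, a yeast mutation-rate assay is the next step, since exonuclease activity predicts mutator strength imperfectly.

Ask for the tumour's mutational signatures too. MSH6 loss could account for much of that burden, and combined defects often give hundreds of mutations per megabase. SBS14 would support combined POLE and mismatch repair failure, SBS10a/b would also implicate POLE, and mismatch repair signatures alone would favour a passenger.

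For the report, I'd write: "The variant retains polymerase activity. Its effect on proofreading is unresolved, pending a controlled exonuclease assay."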